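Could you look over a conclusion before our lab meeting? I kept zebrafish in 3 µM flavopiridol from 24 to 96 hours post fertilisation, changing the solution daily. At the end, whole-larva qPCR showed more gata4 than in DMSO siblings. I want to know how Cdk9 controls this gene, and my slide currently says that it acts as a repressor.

First, repeat the exposure, measuring gata4 and polymerase II Ser2 phosphorylation a few hours in and again at harvest. Divide normalised phospho-Ser2 by the same-age DMSO value, and read direction from the earliest RNA where that ratio is clearly below one.

Despite daily changes, phosphorylation can recover by your endpoint, while Cdk9 accumulates and initially reduced gata4 overshoots. A final blot alone is insufficient, since transcripts can rebound under continued suppression in cancer cells given other CDK inhibitors. For now, your slide should say "elevated after prolonged exposure, possibly through compensation".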